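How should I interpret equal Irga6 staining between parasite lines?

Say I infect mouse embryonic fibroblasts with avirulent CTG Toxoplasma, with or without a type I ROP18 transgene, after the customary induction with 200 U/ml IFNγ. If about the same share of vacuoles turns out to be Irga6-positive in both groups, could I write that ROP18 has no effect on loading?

The 200 U/ml is what stands out. At that level of induction, this very combination of cells and parasites conceals a real reduction in Irga6. You have to go under about 3 U/ml to detect it, and the gap is widest at 0.3 U/ml. Matching percentages would therefore not justify your sentence.

Repeat the experiment with an IFNγ series running down to 0.3 U/ml, and treat that lowest point as the real test. Retain 200 U/ml for reference. Go up from 0.3 only if you cannot measure loading on the controls, which should be CTG with empty vector and CTG with catalytically dead ROP18-D394A.

Change your readout as well. The word "positive" covers both heavily and sparsely loaded vacuoles, so a share can understate a loss of protein. Quantify the Irga6 fluorescence of individual vacuoles, some 40 in each group, and present those values next to the percentages.

Hold off on writing "no effect", and let the intensities under weak induction determine what you say.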